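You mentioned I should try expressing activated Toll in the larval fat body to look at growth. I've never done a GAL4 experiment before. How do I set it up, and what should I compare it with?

Cross virgin females carrying a fat body driver to UAS-Toll10b males, which carry a constitutively active receptor. I'd start with r4-GAL4, which is strong through larval life. Lpp-GAL4 is a good second driver, whereas Cg-GAL4 also expresses in blood cells. Your main comparison is the same driver crossed to the UAS line's background strain, often w1118. Also cross UAS-Toll10b to that strain to catch leaky expression.

Collect virgins within eight hours of clearing vials at 25°C, and use about 30 with 10 to 15 males per laying cage. Check the stocks for balancers first, since you'll need Tubby or a fluorescent marker to exclude them in larvae. After two days, collect eggs for four hours on yeasted juice plates. The next day, move 40 newly hatched larvae into each of at least three vials per genotype, because crowding alone changes growth.

Keep everything at 25°C, score pupariation twice daily from day four, and photograph pupae to calculate volume from length and width. Compare sexes separately and treat vials as replicates. Expect smaller animals and some delay. Confirm activation by qPCR for Drosomycin in third instar fat body.

If larvae die or are heavily melanized, add tub-GAL80ts, raise them at 18°C, and shift to 29°C in early third instar, along with the controls.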